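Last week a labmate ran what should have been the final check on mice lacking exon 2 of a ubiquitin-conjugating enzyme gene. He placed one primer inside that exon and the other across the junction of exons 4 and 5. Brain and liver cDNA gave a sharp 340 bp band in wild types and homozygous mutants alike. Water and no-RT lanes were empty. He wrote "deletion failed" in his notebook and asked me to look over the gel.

The usual approach treats any band from a deleted exon as surviving expression, but it assumes that the exon exists nowhere else. A retrocopy, made when spliced mRNA is reinserted as DNA, can keep both primer sites, including the junction. If transcribed, it gives a true null a full-sized band with clean no-RT controls, as happens with mouse Rap1a. His verdict is therefore premature.

He should first search the genome with the spliced mRNA for intronless matches, including alternative assemblies and other genes' introns. After aligning any copies, he should choose an enzyme that cuts only the parental amplicon and run cut and uncut products from both genotypes. Pure parental product will show whether digestion is complete. Fragments in wild types that disappear in mutants mean that the intact parental message is gone, even if a strong uncut band remains.

He should then sequence several clones of the mutant product and match their variants to genomic loci, since one band can hide several copies. Truly parental sequence would point to contamination, misgenotyping or incomplete deletion.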